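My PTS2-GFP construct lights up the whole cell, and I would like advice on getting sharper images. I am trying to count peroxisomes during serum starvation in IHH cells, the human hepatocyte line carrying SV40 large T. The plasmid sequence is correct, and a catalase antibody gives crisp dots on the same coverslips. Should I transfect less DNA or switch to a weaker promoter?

Peroxisomes recognize the two targeting signals through different receptors, so one route can fail while the other works. Catalase uses PTS1, whereas your reporter needs PEX7, which IHH cells lack. Lowering expression will not supply that receptor.

For counting alone, use your catalase antibody or a PTS1 reporter. To image PTS2 import, change to HepG2 or control skin fibroblasts.

The defect was characterized in a single stock, so confirm it in yours. Stain endogenous thiolase with HepG2 alongside, expecting diffuse signal in IHH and dots in HepG2. Next, co-transfect your reporter with PEX7 in one dish and its co-receptor PEX5L in another, since losing either can block this route. Look after three days, when only PEX7 should have restored puncta. Back that up with a PEX7 immunoblot.

If you later add lipid measurements, expect marked deficits in phytanic acid α-oxidation and plasmalogens, even with intact β-oxidation. Either replacement suits α-oxidation. For plasmalogens, pick fibroblasts, and trust HepG2 only after measuring it against them, as some stocks contain very little.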